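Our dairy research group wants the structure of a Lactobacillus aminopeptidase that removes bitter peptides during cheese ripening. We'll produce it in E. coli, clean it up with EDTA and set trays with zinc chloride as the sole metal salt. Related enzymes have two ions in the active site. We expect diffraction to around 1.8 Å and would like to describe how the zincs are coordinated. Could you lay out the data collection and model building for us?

What catches my eye is that your only evidence for zinc would be that you added it after EDTA. The acidic leucine aminopeptidase of Trypanosoma brucei, made in E. coli and handled that way, can hold what is most likely manganese at both sites. A related Pseudomonas putida enzyme from the same host also carries manganese. How common the mismatch is remains unclear, so treat it as something to check in yours. An anomalous peak near 1 Å cannot do that, because both metals produce one.

1. Record X-ray fluorescence from a crystal and from a blank loop of its surrounding solution. Excite at 0.98 Å so that zinc can respond. Zinc emits at 8.64 keV and manganese at 5.90 keV.
2. If zinc exceeds the blank and no other transition metal appears, build zinc wherever there is a strong anomalous peak with suitable geometry. No second wavelength is needed.
3. Otherwise, test the sites individually, since a spectrum does not locate an element. Collect from one crystal at 0.98 and 1.305 Å, on opposite sides of the zinc edge at 1.283 Å.
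4. Process with Friedel mates separate. Calculate two anomalous difference maps using refined model phases and the same resolution cutoff.
5. Compare peak heights. With similar data quality, zinc falls to about a fifth at 1.305 Å, and manganese grows by about half. An intermediate change may indicate a mixture.
6. If quality differs, use any visible sulfur peaks as a yardstick. Against them, manganese stays level while zinc collapses.
7. A growing peak rules out zinc as the main occupant, but could also be iron, cobalt, nickel or copper. Name it from the spectrum. If several candidates remain, collect across their edges, which for manganese lies at 1.896 Å.
8. Leave any site without metal density empty, as can be necessary with citrate-grown crystals.

None of this establishes which metal the enzyme uses in the bacterium or in cheese. Describe the coordination of the element your data support, and if you cannot obtain these measurements, report the assignment as provisional.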